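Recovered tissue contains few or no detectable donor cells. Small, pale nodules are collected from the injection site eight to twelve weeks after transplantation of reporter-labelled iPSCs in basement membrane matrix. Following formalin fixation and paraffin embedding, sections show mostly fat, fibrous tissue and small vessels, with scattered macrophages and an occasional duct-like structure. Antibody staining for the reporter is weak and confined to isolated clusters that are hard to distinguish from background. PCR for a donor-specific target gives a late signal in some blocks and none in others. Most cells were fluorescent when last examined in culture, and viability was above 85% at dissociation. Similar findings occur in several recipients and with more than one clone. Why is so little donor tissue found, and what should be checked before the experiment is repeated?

The likeliest explanation is that the donor cells died or stopped proliferating early, leaving a matrix plug colonized by the host. Fat, fibrous tissue, vessels and macrophages are typical of such plugs, and the ducts may be host mammary tissue. Reporter silencing alone would not explain the weak PCR signal.

First, check detection using the existing blocks. Run a short amplicon, around 100 bp, for both donor and host targets, and stain for an independent donor marker beside known positive and ungrafted tissue. Good host amplification with little donor signal confirms graft loss, whereas failure of both points to fixation damage. Plentiful donor cells without reporter indicate silencing or a staining problem.

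If loss is confirmed, consider these causes in order.

- Cells may have died during delivery, since viability at dissociation misses later apoptosis. Replate leftover suspension through the needle after the last injection and inspect it the next day. If attachment is poor, use small clumps with 10 µM Y-27632 and inject within about 30 minutes. Give 1 to 5 million cells in 100 µL of cold 50% matrix, pausing before withdrawing the needle to limit leakage.

- The cultures may be differentiated or transgene dependent, as fluorescence alone does not establish pluripotency. Check endogenous OCT4 and NANOG and embryoid body differentiation. Inducible lines that collapse without doxycycline may need it in vivo until grafts are established. With dependent pig lines, even established grafts may regress once it stops, so continue until they approach 10 mm, then withdraw, measure daily and harvest within a week.

- Recipients may be rejecting the cells. Nude and conventional SCID mice retain NK activity, and reporters can be immunogenic even in syngeneic hosts. Use NSG or equivalent mice.

Before repeating at scale, run a small pilot alongside a proven teratoma-forming line, collecting grafts at about three days and three weeks and freezing part of each for PCR. Immediate loss of both lines implicates delivery, later loss with inflammation suggests rejection, and failure of only the test clones implicates the cells. If sound cells still fail subcutaneously, move to the kidney capsule or testis.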